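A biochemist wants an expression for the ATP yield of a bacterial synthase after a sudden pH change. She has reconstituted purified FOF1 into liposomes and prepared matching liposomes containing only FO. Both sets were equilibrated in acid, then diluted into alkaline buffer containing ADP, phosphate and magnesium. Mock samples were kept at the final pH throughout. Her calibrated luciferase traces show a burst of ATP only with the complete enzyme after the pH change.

Begin by listing what can contribute to a reading. For any sample,

ATP(t) = ATP(0) + D(t) + S(t) + M(t).

Here D is drift unrelated to the pH jump, S is net synthesis by the synthase in response to the jump, and M is the jump's effect on ATP through other metabolism.

Subtracting the initial reading removes ATP(0), including any ATP contaminating the ADP. Subtracting the mock's change removes D. The corrected response is therefore

R(t) = [ATP(t) − ATP(0)]jump − [ATP(t) − ATP(0)]mock = S(t) + M(t).

A sample without F1 has no catalytic sites, so its S is zero. It follows that

R(complete) − R(no F1) = S + M(complete) − M(no F1).

The usual difference thus equals S whenever the two M terms match. In starved bacteria they may not, since deleting F1 can also impair substrate-level ATP production. That is why work on whole cells calls for both F1 and FO deletions, each tested with glucose before being accepted as background.

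These liposomes, however, were assembled from lipid and purified protein. They contain no glycolytic enzymes or stored fuel, so both M terms are zero, and glucose would have nothing to test. The expression reduces to

S(t) = R(FOF1 liposomes) − R(FO liposomes).

To apply it, convert each trace to moles of ATP using the calibration at the final assay pH. Put the samples on an equal lipid basis, calculate R for each against its own mock, and take the difference. With a flat FO trace, the entire corrected burst belongs to the synthase.

The plateau of S gives the yield, and its initial slope gives the starting rate. Divide either by the moles of FOF1 present to obtain a value per enzyme, remembering that this averages over any inactive or wrongly oriented copies. Repeat the calculation for independent reconstitutions to estimate the uncertainty.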